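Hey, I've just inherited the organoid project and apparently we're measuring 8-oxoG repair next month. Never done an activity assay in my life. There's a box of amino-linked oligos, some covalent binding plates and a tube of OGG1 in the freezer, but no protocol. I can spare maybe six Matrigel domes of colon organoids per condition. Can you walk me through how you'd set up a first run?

Get the plate working with purified OGG1 before spending any organoids. The usual assay tethers an 8-oxoG duplex to the well, and cleavage releases a label, so less signal means more activity. Find the oligo order sheets first: you need a lesion strand with the amine at one end and a label at the other, a complement placing C opposite the lesion, and a matched undamaged control.

Follow the plate maker's coupling instructions, typically overnight at 4°C in carbonate buffer around pH 9.6, trying 0.1 to 1 pmol per well. Avoid Tris here because it competes for coupling. Block, anneal excess complement and wash. Run an OGG1 dilution series for an hour at 37°C in 50 µl of 20 mM HEPES pH 7.6, 75 mM KCl, 2 mM EDTA, 1 mM DTT and 0.1 mg/ml BSA. OGG1 cuts the backbone slowly, so finish with 0.1 M NaOH for about 15 minutes at 37°C, provided your label tolerates it. Wash and read fluorescence, or use an HRP antibody and TMB for a hapten label. If nothing cuts, try fresh enzyme first.

Pool your six domes, remove the Matrigel with cold cell recovery solution for 30 to 60 minutes, and wash twice in cold PBS. Leftover matrix inflates protein readings. Make whole-cell extract in about 50 µl of the reaction buffer without BSA, with KCl raised to 300 mM, plus 0.2% NP-40, 10% glycerol and protease inhibitors. After 30 minutes on ice, spin hard, measure by Bradford and freeze aliquots at −80°C.

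Add 1 µg/ml herring sperm DNA to every reaction, including standards. Without competitor, micrograms of extract can look inactive while purified enzyme works, probably because DNA-binding proteins cover the substrate. Your setup may need a different amount, so titrate it at your highest extract load and use the lowest concentration giving maximal cleavage without inhibiting purified OGG1.

Pilot 1, 2.5, 5 and 10 µg from spare organoids in duplicate, keeping final salt equal. Include buffer alone, excess OGG1 and undamaged substrate with extract, then choose a load in the linear range. Compare three independent cultures harvested equally long after passage. If activity is faint even with competitor, incubate longer or try fluorescent substrate on a denaturing gel.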